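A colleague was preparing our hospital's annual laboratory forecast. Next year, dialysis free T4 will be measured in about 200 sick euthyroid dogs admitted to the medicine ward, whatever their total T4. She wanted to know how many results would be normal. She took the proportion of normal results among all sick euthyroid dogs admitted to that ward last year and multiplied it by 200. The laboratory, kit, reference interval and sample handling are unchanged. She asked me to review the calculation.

Her calculation is appropriate. A figure covering all sick dogs misleads when it is applied only to dogs with low total T4. Dogs with normal total T4 almost always have normal free T4, so including them raises the overall proportion above that of the low group.

Here, however, dogs will be tested whatever their total T4. The forecast concerns the whole ward, and last year's figure describes that same population. It also comes from the same laboratory and procedures, which matters because findings are mixed between laboratories and may not transfer.

She should go ahead and multiply last year's proportion by 200, counting one admission sample per dog. She can calculate an exact binomial interval for the proportion and multiply both limits by 200 to show the uncertainty in the expected count. No subgroup adjustment is needed. Since free T4 tends to fall as illness becomes more severe, she should check the forecast against the first few months of results in case the ward's caseload has changed.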